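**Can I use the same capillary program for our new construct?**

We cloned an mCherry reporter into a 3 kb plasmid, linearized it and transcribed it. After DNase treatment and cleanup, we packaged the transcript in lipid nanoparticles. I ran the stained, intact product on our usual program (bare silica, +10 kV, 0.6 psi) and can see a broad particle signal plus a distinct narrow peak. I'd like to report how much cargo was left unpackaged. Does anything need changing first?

**Best answer**

Start by identifying which nucleic acid went into the particles, because that decides the polarity. Yours is mRNA. The plasmid served only as a template and was digested before formulation, so your usual program is appropriate.

You would need a change if you packaged the plasmid itself. With positive voltage and pressure, unencapsulated plasmid reaches the detector along with stained DNA particles, and you can either miss it or mistake particles for it. The remedy in that case is a neutral coating to suppress electroosmotic flow, with roughly −10 kV and 0.6 psi. Free mRNA already resolves on bare silica, so you have no such overlap to fix. Reversing polarity would also cost you detail on particle subpopulations.

Carry on with the ordinary controls. Add some purified transcript to confirm that the narrow peak is free RNA, then convert its area to concentration with matrix-matched standards. Measure total RNA in a fully disrupted aliquot with its own calibration. Account for dilutions and report 100 × free / total.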